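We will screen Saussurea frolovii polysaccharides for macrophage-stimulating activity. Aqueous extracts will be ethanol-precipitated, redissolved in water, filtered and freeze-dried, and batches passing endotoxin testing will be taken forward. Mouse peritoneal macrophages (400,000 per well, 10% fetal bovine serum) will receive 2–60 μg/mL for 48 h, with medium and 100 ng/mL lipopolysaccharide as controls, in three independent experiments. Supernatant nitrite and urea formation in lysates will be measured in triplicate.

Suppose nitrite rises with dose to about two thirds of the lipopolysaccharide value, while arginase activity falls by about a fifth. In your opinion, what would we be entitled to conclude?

You could conclude that the polysaccharide preparation stimulates mouse peritoneal macrophages in vitro and shifts their arginine metabolism towards nitric oxide, consistent with classical, M1-like activation.

The nitrite result carries most of the weight. A dose-dependent rise to two thirds of the lipopolysaccharide response, reproduced in three independent experiments, is substantial. The usual worry with plant polysaccharides is that contaminating endotoxin produces this same pattern. However, it would take roughly nanogram-per-millilitre amounts to give so large a response, which routine testing readily detects, and you are using only batches that pass. Report the measured endotoxin level alongside the results.

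The arginase decrease is supporting evidence. A fifth is modest, so give its uncertainty using the three experiments as the replicates. Its direction fits the interpretation, because nitric oxide synthase and arginase compete for arginine, and alternative activation would normally raise arginase.

Attribute the activity to the polysaccharide fraction as prepared, and state the concentrations at which it appears. It is a good screening hit and merits fractionation and cytokine profiling.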